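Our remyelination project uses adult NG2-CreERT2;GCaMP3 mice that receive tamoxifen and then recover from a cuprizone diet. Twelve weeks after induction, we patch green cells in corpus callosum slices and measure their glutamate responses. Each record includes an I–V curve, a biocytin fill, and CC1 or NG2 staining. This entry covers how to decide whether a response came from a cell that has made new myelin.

1. Log linear, CC1+/NG2− cells as "differentiating (putatively premyelinating), selected by live fluorescence." GCaMP3 fades with maturation, so visible cells tend to be immature even at twelve weeks.
2. Stain fills for myelin basic protein (MBP), because CC1 and linearity both precede myelination. Accept negatives only beside stained myelin at equal depth.
3. Score a cell as myelinating only when thin confocal sections show processes joining MBP+ sheaths, since projections can mislead.
4. Compare native fluorescence with anti-GFP in fixed sections, because evidence for fading is limited and may not extend to lesions.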